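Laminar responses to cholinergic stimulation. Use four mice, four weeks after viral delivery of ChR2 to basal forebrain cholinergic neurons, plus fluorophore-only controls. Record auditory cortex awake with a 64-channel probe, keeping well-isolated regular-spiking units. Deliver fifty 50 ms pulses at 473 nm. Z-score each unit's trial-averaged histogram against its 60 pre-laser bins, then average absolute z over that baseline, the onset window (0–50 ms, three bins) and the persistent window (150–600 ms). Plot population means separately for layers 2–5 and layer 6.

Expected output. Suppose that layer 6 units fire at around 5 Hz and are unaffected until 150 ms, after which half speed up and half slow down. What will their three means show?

Each bin is about 16.7 ms wide, so a 5 Hz unit accumulates roughly four spikes per bin over fifty trials. With approximately Poisson firing, the standard deviation is two spikes, making one z unit about 2.5 Hz. Baseline z-scores average zero, but their absolute values average about 0.8, which is the noise floor for this plot.

Could having only three onset bins lift that mean and imitate an early response? These units are unaffected until 150 ms, so their onset bins come from the same distribution as their baseline bins. Averaging fewer of them increases the scatter without raising the expected value. That scatter is roughly 0.35 for one unit and falls to about 0.05 across, say, fifty independent units. Estimating the baseline from 60 bins adds only about 0.02 to windows outside it. Neither would produce a convincing onset response.

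In the persistent window, taking absolute values stops the excited and suppressed units from cancelling. As rough examples, changes of 2.5 Hz in either direction would give a mean near 1.2, and changes of 5 Hz would give about 2.

Layer 6 will therefore show baseline and onset means that are nearly equal at about 0.8, followed by a higher persistent mean whose size reflects how strongly the units change their firing.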